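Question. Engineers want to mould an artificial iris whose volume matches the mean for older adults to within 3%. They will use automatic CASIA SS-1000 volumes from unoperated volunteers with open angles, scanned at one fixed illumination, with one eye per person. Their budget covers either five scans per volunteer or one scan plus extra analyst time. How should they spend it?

Model answer. Pupil size affects the iris, but fixed lighting standardises that as far as is practical.

The choice depends on whether the error is random, and this measurement involves automatically tracing edges that are barely visible. Such edges tend to be missed in the same direction each time, so replication improves precision without improving accuracy.

Here the root and pupil margin are cut off, probably owing to pigment absorption and poor contrast against the lens. Five scans would give a confident specification for an undersized implant.

They should buy the analyst time. Automatic iris volumes are about 3-3.5 µL low even on clean images, and that 7-10% deficit is well outside their tolerance. The analyst should take one good scan per eye and extend each slice's outline to the ciliary body junction, pupil margin and back of the pigment epithelium. A second reader should verify the tracings, and the mould should be sized from the recomputed mean.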